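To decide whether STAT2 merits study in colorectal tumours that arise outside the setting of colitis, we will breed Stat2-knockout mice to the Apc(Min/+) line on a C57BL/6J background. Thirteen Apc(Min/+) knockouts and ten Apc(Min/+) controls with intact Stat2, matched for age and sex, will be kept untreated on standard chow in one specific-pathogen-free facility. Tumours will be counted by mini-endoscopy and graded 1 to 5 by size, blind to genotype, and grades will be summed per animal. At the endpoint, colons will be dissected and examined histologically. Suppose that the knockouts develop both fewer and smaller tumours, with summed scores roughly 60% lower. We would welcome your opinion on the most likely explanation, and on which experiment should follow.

The most likely explanation is that STAT2 promotes the formation or growth of Apc-driven colonic adenomas without any induced colitis, which would justify further study. The next experiment should identify the cells in which it acts. Delete Stat2 in the intestinal epithelium with Villin-Cre and, separately, in haematopoietic cells with Vav-iCre, comparing each with co-housed, Cre-negative Apc(Min/+) littermates.

Tumour burden in Min mice is sensitive to genetic modifiers, so one might ask whether the cross introduced a protective allele. That would require the groups to differ systematically in ancestry. Here they share the C57BL/6J background, and the best-known modifier, Mom1, lies on a different chromosome from Stat2, so it would not travel with the knockout allele. STAT2 loss remains the better explanation. Age, sex, diet and facility are also matched, scoring is blind, and dissection and histology will confirm the endoscopic findings.

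Report tumour number and size separately alongside the summed score, using the mouse as the unit of analysis. Fewer tumours suggest reduced initiation or early survival, while smaller ones suggest slower growth, although slower growth alone could also leave fewer lesions large enough to see.

Protection after epithelial deletion would point to a role within the tumour-forming cells, which Apc-deficient organoids could then test directly. Protection after haematopoietic deletion would point to the immune environment. Ki-67 and cleaved caspase-3 staining in the same animals would help distinguish reduced proliferation from increased cell death.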